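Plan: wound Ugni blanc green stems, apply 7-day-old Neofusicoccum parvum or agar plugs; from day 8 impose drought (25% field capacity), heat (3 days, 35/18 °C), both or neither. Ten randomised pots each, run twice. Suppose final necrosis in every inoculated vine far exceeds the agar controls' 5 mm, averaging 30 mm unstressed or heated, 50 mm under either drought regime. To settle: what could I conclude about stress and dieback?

The conclusion would be that drought worsens N. parvum stem necrosis in these vines, by about 20 mm or roughly two-thirds, while this heat treatment has no evident effect, either alone or added to drought. This assumes the difference is clear against pot-to-pot variation and appears in both runs.

Could failed or dying inoculum have distorted the means? Failed infections would leave some inoculated vines with lesions near the 5 mm wound response, yet every one far exceeds that. All groups also had the same week to establish infection before stress began, so the treatments could not have affected initial take. Three days peaking at 35 °C, with cool nights, are unlikely to kill a warmth-tolerant fungus already inside the stem, and heated vines match their unheated counterparts at both watering levels. Death under drought would tend to shorten lesions, whereas these are longer. Inoculum failure therefore does not explain the pattern.

The small lesions in the agar controls show that wounding and stress alone do not produce this necrosis. The analysis should treat drought and heat as crossed factors, with pot as the replicate and run as a block, and report the drought effect with its confidence interval.

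For potted Ugni blanc with established green-stem infections, watering to 25% field capacity aggravates dieback lesions, and a three-day spell at 35/18 °C adds no detectable damage.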